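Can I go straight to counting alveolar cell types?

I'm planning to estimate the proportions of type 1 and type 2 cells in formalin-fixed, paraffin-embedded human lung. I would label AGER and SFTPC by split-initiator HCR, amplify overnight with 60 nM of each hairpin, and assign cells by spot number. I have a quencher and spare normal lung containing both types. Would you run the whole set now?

A rushed run could hand you double-positive cells and skewed proportions that owe more to staining than to biology. In paraffin tissue, 60 nM overnight can contribute nonspecific spots. These might come from spare hairpins clinging to the section or assembling unprompted, or else from misplaced probes launching amplification, with no clear front-runner among them. If probes are responsible, dilution might weaken good and bad spots together.

At 6 nM, counts of highly expressed markers separate the two alveolar types in quenched lung with almost no overlap, so start there. On consecutive sections of your spare lung, compare 6 and 60 nM overnight, each with and without probes. For 6 nM, use 0.2 µL of each 3 µM hairpin per 100 µL of amplification buffer. Quench and image the slides identically.

Also leave the hairpins off one section to see autofluorescence, which can outlast quenching, especially in green. Discarding cells that glow in an unlabelled channel is one way to manage it.

Run the full set at 6 nM if AGER and SFTPC spots hold up and the control counts are low.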